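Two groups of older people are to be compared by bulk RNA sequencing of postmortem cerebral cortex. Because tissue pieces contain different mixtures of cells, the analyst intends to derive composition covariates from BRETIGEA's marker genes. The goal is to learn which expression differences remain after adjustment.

Adjust for neurons, astrocytes, oligodendrocytes, microglia and endothelial cells, and make oligodendrocyte progenitors (OPCs) earn their place.

**Why not use everything the package supplies?**

A score summarises what its genes have in common. In old cortex, OPC markers have little in common, with typical correlations of 0.1 compared with 0.4–0.8 for the rest. Choose other OPC markers and you get other estimates, so the sixth covariate offers misleading comfort.

**How can OPCs earn that place?**

They must clear two hurdles. Their top 100 markers should show a median pairwise Pearson correlation near 0.4 or better, comfortably exceeding expression-matched random genes. Their estimates should also agree across 100 random draws of 25 markers from the top 250 about as closely as other types' estimates do. Run both calculations for every type, measuring agreement by correlation between draws.

**What should the analyst do if they miss a hurdle?**

Exclusion ignores any true OPC shift, and its advantage for detecting genes is unproven. The score is unreliable all the same, so she should use five types and report why.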